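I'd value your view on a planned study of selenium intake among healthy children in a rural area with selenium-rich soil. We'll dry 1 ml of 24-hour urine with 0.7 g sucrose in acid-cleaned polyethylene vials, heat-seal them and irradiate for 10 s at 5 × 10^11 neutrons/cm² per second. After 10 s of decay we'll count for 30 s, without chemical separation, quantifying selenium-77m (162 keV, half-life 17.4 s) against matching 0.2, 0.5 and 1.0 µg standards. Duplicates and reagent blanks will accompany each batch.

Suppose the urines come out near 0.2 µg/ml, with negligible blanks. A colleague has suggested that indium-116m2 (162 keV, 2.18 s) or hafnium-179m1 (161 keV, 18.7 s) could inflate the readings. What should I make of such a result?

Your detector registers photons near 162 keV whatever their source, so both suggested overlaps are physically real. The question is whether urine could contain enough of either element to imitate a useful fraction of 0.2 µg of selenium.

Indium activates strongly, but your 10 s delay is about 4.6 half-lives, leaving 4% of its activity against 67% for selenium, and the remainder dies early in the count. As a rough estimate, you would need tens of nanograms per millilitre to shift the result by 10%. Urine from children without industrial exposure should contain hundreds to thousands of times less.

Hafnium cannot be separated by timing, since its half-life nearly matches selenium's. However, it is poorly absorbed, even from swallowed soil, and is also present in urine only at ultratrace levels. Its 161 keV line is much weaker than its companion near 214 keV, so any important contribution would produce a conspicuous peak there in the spectra you already collect.

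If the urine contained no selenium, I would expect essentially no net peak at 162 keV, just a continuum largely from activated sodium and chlorine. Those salts worsen precision and add dead time, which reagent blanks will not reproduce. They do not create a matching peak, though, and uncorrected counting losses would lower your result. Ordinary baseline subtraction and dead-time correction should be adequate at this modest flux.

I would accept the result as about 0.2 µg/ml of selenium, or 200 µg/l. It lies at your lowest standard and is several times typical urinary concentrations, which is plausible for a selenium-rich area. A glance at 214 keV should reassure your colleague, and chemical separation is unnecessary. Multiply by each child's 24-hour volume to obtain excretion: 0.6 litres, for example, gives 120 µg daily, implying an intake of roughly 200 to 240 µg if 50 to 60% appears in urine.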